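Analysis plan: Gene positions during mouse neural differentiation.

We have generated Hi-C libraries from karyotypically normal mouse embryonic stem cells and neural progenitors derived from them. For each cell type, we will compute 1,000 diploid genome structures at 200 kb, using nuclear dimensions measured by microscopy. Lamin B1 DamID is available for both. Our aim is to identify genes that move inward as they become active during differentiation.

Our principal decision is to retain interchromosomal contacts down to a probability of about 0.002, with the intrachromosomal limit set independently. The expected number of structures carrying a contact is its probability multiplied by the population size, which here is two. Such sparse contacts are easily mistaken for dispensable noise, yet in aggregate they hold chromosomes in place. A conventional floor of 0.01, or even 0.008, would distort radial positions and blur compartments, potentially creating or hiding gene movements.

Contacts will enter in descending order of probability, with the last interchromosomal stages at 0.008, 0.004 and 0.002. Each stage will iterate between allocating contacts to structures and optimizing coordinates until converged. We will complete all stages regardless of violation scores, which assess only the restraints already imposed.

The target value derives from idealized simulations of a single fibroblast model, and neither lower values nor ligation noise have been assessed. Should we change resolution, population size or modeling method, we will recalibrate by designating one population as ground truth and simulating its contact map. We will reconstruct it in triplicate at several cutoffs and adopt one that restores its radial profiles.

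Each cell type will be modeled in three independent runs. Radial profiles and A/B segregation will be compared among runs and among the final stages. Any profile varying more among stages will be reported as cutoff-dependent.

DamID will be withheld from fitting and used to test predicted lamina association, since believable chromosome folding can coexist with incorrect nuclear positions. If a library yields few interchromosomal pairs, we will instead fit DamID together with any obtainable FISH data. We will also consider fitting DamID if the nuclei are flat. In either case, separate imaging will provide validation.

Only then will we report inward movements, requiring that they exceed variation among runs.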